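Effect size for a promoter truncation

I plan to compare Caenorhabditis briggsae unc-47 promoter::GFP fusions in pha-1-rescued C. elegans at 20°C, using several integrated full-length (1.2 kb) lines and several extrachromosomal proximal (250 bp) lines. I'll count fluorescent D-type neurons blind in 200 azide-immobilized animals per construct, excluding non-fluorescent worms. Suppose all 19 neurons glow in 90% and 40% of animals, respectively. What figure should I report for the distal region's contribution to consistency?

Counting fluorescent cells measures promoter consistency only if every scored cell contains the reporter. Integrated lines have that property. Extrachromosomal arrays do not, because they are lost at some mitoses and produce mosaic animals. Here the full-length promoter is integrated and the truncated one is on arrays, so a dark neuron in the truncated group may have either failed to express the reporter or never inherited it.

Neither selection step removes this ambiguity. Rescue of pha-1 requires the array in the pharyngeal lineages, which come from ABa and MS, whereas the D-type neurons descend from ABp. Selection is also normally applied at 25°C and may be less stringent at 20°C. Excluding non-fluorescent worms removes animals with no expression but keeps the partial mosaics. Using several lines does not help, since all of the array lines are biased in the same direction.

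The bias could easily be large enough. Scoring all 19 neurons requires retention through every division leading to the six embryonic DD and thirteen postembryonic VD cells, roughly 50 to 100 divisions in total. At an illustrative loss rate of 1% per division, only about 35–60% of animals would retain the array in all 19. Multiplying by the 90% seen with the full-length promoter gives roughly 30–55%, which includes the observed 40% with no truncation effect at all. Differences in copy number and silencing between the formats add further uncertainty.

No figure for the distal region's contribution can be reported from this comparison. The 50 percentage point gap combines promoter length with transgene format, and mosaicism could account for all of it. Both constructs should be integrated, ideally as single copies at the same site, and the difference between those lines reported. Comparing both as arrays, with an independent D-neuron marker on the same array and scoring only marker-positive cells, is a workable alternative.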